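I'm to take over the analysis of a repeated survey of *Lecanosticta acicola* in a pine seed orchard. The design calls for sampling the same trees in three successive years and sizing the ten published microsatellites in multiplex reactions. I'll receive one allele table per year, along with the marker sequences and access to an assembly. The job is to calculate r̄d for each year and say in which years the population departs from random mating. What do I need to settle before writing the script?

My first impulse is to loop over the years with all ten columns. But that test assumes unlinked loci, and separate peaks in a multiplex don't tell me that the products come from separate places. In the AI6289 assembly, MD11 is nested in MD1, and MD6 runs partway into MD10. That leaves eight independent loci at best.

Overlapping markers are tightly linked, so I'd probably be pushing r̄d up in every year. Three significant results wouldn't reassure me, because all three would share the same panel. I don't know how big the push is. MD6 and MD10 might score different repeats with only a flank in common, and might hardly matter.

So coordinates come first, especially as those positions rest on one assembly. I'll run blastn on all ten sequences, compare starts and ends, and group anything nested, overlapping or close. I won't take separate contigs as proof of free recombination.

Assuming I find just the two pairs, the first thing worth trying is a pair of reduced panels. Set A will hold MD1, MD10 and the remaining six. Set B will hold MD11, MD6 and the same six.

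The order in the script matters. I must select markers, then define multilocus genotypes, then clone-correct within each year, and only then test with 999 permutations. Isolates that differ only at a discarded marker become one genotype, so I can't reuse the ten-marker clone correction. I'll run the full panel alongside.

For any year whose verdict changes, I'll add a control that takes two unrelated markers out of the full ten. If significance goes there too, I may simply be losing power. For any year that stays significant, I'll look for distinct lineages and try testing within them before I write "clonal".

All ten markers can stay for finding exact genotype matches between years, since a redundant marker can't merge different genotypes.

Years where the panels agree will be reported as robust to pruning. For the rest, I'll report the pruned result and what the control suggests about power.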